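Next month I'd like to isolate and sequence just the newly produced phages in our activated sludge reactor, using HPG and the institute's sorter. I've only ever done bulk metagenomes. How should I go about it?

I would label a sidestream batch with HPG, click a red dye onto the purified viral fraction, and sort particles positive for both SYBR and red. Single phages are near the detection limit, so spend the first two weeks on a pilot, ideally with T4 or T7 grown with and without HPG in minimal medium.

1. Ask the facility whether the sorter detects SYBR-stained viruses, and arrange cleaned fluidics and 0.1 µm filtered sheath.
2. Incubate triplicate 200 mL batches under reactor conditions, with matching no-HPG controls. Try 100 and 500 µM HPG for 6 and 24 hours. Avoid methionine-rich feed, and check that the bacteria label.
3. Release phages from flocs with 5 to 10 mM sodium pyrophosphate and shaking. Spin out solids and filter at 0.22 µm, or 0.45 µm to keep more jumbo phages.
4. Concentrate and wash three times into PBS on 100 kDa filters, within their rated speed, to remove free HPG. Treat with DNase in its buffer, wash again, and save an unsorted portion.
5. Click for about six hours at room temperature, capped with little headspace and dark, starting with 0.1 µM AF647 picolyl azide, 0.5 mM copper sulfate premixed with 2.5 mM THPTA, 25 mM aminoguanidine and 25 mM fresh ascorbate, added last. Bubble the solutions with argon first to keep the copper active and limit DNA oxidation. A long reaction with dilute dye can give brighter virions and lower background. Sludge may behave differently, so also pilot 30 minutes, comparing separation from matched controls and DNA recovery.
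6. Remove free dye thoroughly with a desalting column and filter washes, then stain with SYBR Gold. Count particles at each stage to track losses. Keep at 4 °C and sort within 12 hours.
7. Trigger on green, dilute to avoid coincident events, and gate above the 99.9th percentile of the clicked control. Aim for 10,000 to 100,000 positives, and collect negatives and sheath blanks too.
8. Extract DNA and make ultralow-input libraries. MDA is the fallback, but it favors small circular ssDNA genomes. Map reads to the unsorted virome assembly to find enriched phages.

Keep everything unfixed, since aldehydes hamper sequencing. If the pilot gives no separation, heavy-water (oxygen-18) isotope probing identifies newly made viral DNA without sorting and suits your metagenome experience.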